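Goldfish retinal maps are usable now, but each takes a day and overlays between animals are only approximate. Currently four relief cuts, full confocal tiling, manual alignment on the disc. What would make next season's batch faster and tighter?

The biggest saving is to stop imaging the whole retina at high resolution. Assuming you're mapping cell density, take a quick 4x or 5x overview for the outline, cuts and disc, then collect short 20x stacks on a regular grid with a random start. Around 100 to 200 sites is a sensible starting point, with closer spacing where density changes steeply. Saved positions and a focus map let this run unattended. Test it now by subsampling your existing full maps and choosing the coarsest grid that preserves the features you care about.

For tighter overlays, you need a second landmark, because the disc fixes position but leaves rotation and size free. Mark dorsal before removing the eye and carry that through as one unmistakable cut. Keep the four cuts consistent, record which eye it is, and mirror as needed so nasal always matches.

Then replace manual alignment with Retistruct, a free R package that virtually closes the cuts and reconstructs the retinal cup. You mark the outline, tears, disc and orientation, and can then compare animals in angular coordinates, which handles much of the variation in eye size and flattening. Try it on three old maps first. If it struggles, landmark registration with BigWarp in Fiji is a reasonable fallback, though less reliable near the cuts. Align on anatomy alone, since using the density pattern would manufacture agreement.

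Use fish of similar size and record eye diameter, because goldfish retinas keep growing and registration won't remove the resulting density differences. Keep fixation time constant, clear the vitreous thoroughly and mount with a spacer. Flatter tissue needs fewer z-planes, so care here saves microscope time.

If you need every cell, or the edges of small lesions, keep full tiling but try 10x with 10% overlap, or a spinning disc. Whichever you choose, process one retina twice from imaging onwards to see how much mismatch comes from the method.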